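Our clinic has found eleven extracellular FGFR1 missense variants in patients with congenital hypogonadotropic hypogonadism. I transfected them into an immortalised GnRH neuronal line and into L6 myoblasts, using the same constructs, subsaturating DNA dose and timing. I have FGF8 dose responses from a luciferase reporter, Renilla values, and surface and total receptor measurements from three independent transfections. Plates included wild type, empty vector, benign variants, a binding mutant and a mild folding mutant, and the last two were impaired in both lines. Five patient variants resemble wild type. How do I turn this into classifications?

Readings like these arise when a cell makes the receptor from your plasmid, folds it, sends it to the surface and relays its signal to the reporter. The cell therefore contributes to the answer. That causes trouble when the only host is a protein-production line such as HEK293 EBNA, where a defective variant can appear healthy, perhaps because it folds more successfully there.

You used a disease-relevant neuronal line and unrelated myoblasts, and your mild folding mutant shows its defect in each. That concern does not apply, so proceed with the standard analysis.

1. Divide firefly by Renilla in every well to correct for transfection efficiency. Average technical replicates, and treat each independent transfection as one observation.

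2. Plot the dose responses, including unstimulated wells. Choose a dose on the rising part of the wild-type curve for scoring, since a saturating dose can obscure reduced sensitivity.

3. At that dose, calculate activity as (variant − empty vector)/(wild type − empty vector), using controls from the same line and experiment.

4. Summarise each variant by its mean and uncertainty, keeping the two lines separate.

5. Define a passing range from each line's benign variants and a failing range from its defective controls. Leave values between those ranges unresolved.

6. Classify a variant as functionally normal when it passes in both lines and as damaging when it fails in both. Describe other combinations as host-dependent or indeterminate.

7. Use the surface-to-total ratios to annotate the failures. A low ratio suggests retention inside the cell, whereas an ordinary ratio points towards binding or activation.

If your five meet the passing criteria, report them as functionally normal for FGF8 signalling in this assay. The clinic can then weigh that result alongside segregation and population frequency. You already have the experiments you need.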